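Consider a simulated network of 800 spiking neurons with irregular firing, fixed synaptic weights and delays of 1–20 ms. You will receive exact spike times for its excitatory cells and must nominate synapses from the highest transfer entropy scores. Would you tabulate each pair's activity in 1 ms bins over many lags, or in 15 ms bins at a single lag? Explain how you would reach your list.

Model answer: One might fear that connections will change during the run, but the weights are fixed.

The weak point is treating a statistic's size as a measure of one property. If another property enlarges it too, cases rich in that one are promoted. Coarsely sampled brain waves, for example, look faster when their shapes are complex, probably because opposing timing gradients cancel, and speed rankings can reverse.

Here the extra ingredient is anticorrelation. Transfer entropy rewards predicted silence, so unconnected pairs can displace real synapses even among excitatory cells. Rejecting negative pairs addresses this, but at an ill-matched lag it may reject true connections too.

I would therefore use 1 ms bins, scan the full range of delays, and take each pair's sign at its cross-correlation peak. I would report how much of the high-scoring tail is negative, keep only positive pairs, and then remove background coordination. Because lag scanning is untested in combination with signed, corrected scores, I would check in separate simulations that each step increases the connections inferred at a fixed precision, such as 80%.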